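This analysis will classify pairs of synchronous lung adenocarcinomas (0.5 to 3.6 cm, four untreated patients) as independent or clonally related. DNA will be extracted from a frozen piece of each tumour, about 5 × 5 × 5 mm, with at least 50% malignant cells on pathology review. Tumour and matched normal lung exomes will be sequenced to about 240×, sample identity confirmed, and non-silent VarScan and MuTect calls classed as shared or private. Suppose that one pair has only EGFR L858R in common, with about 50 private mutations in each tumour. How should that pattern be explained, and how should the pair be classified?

A tumour grows from one cell, and the mutations already in that cell pass to essentially all its descendants, including any that seed a metastasis. Related tumours therefore share a trunk of mutations, mostly passengers, usually numbering dozens or more in a lung adenocarcinoma exome. At 50% malignant cells, a heterozygous trunk mutation in a diploid region should appear in roughly 25% of reads, or about 60 of 240, which is easily called.

Could a single 5 mm piece miss the shared mutations? It will miss subclones elsewhere in the tumour, but the trunk is present wherever the piece is cut. For sampling to explain this result, nearly all the common ancestor's mutations would have to be absent from one piece while L858R remained. Regional deletions can remove a few, but hardly a whole set scattered across many chromosomes. Finding L858R and about 50 other mutations in each piece also shows that both contained enough tumour for detection.

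The one match carries little weight because L858R is among the commonest lung adenocarcinoma drivers and is strongly selected whenever it arises. Two tumours in the same person can readily acquire it separately, whereas common descent would bring shared passengers with it.

The pair will be classified as independent primary tumours, with EGFR L858R attributed to convergent acquisition of the same driver.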